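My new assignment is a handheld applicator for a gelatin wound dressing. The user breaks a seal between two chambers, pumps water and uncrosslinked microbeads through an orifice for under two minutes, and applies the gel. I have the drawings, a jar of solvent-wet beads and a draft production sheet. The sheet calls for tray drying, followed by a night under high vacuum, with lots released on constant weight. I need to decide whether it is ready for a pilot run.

This applicator allows no soaking time, so the powder has to hydrate almost on contact. Otherwise the user will be pumping beads that cannot yet stick to each other. That makes the overnight vacuum my main concern, because it slows wetting even with the heater off, and a weight check would miss the change.

I will remove that step and specify thin, ventilated trays at atmospheric pressure for 24 hours, held at 25 °C and near 25% relative humidity. Release will require both stable weight and uptake of a 20 µL water droplet in about a second. Residual solvent will need its own check.

Powder that has already been evacuated needs 60 minutes in water before pumping, so I will reserve it for bench work.

I have no evidence for this particular orifice. If gels come out weak, I will compare the storage modulus from three soaked and three unsoaked units, matching strokes, bead size and trapped air. Improvement with soaking would tell me that hydration is still too slow.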